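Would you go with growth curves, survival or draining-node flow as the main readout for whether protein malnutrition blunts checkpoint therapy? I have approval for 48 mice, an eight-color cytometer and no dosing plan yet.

I'd use growth curves as the main readout. Survival is confounded because malnourished mice may reach weight limits before tumor limits, and node flow can explain a lost response but can't establish one.

Run four groups: control or low-protein diet, each with isotype or anti-PD-1. Put all 48 into these, twelve per group, because you're testing a diet-by-treatment interaction and even that number will detect only a large one. If mechanism is essential now, use eight per group for growth and four for flow, accepting that both will be thin.

I'd start with eight-week-old female C57BL/6 mice on matched, isocaloric purified diets containing 5% or about 20% protein, beginning three to four weeks before implanting 500,000 MC38 cells subcutaneously. Randomize within each diet, provisionally at 50 to 100 mm³, then give 10 mg/kg of RMP1-14 or isotype IP every three days for four doses. Dosing by weight and enrolling by size matter because the diet may shrink both mouse and tumor.

Just-palpable MC38 can respond even with few T cells, which could hide a diet effect. Larger tumors respond in some labs but not others, so request a few extra mice to pilot several sizes on both diets, including 100 to 200 mm³. If larger tumors resist even on the control diet, consider chemoradiotherapy before antibody, though that narrows your question and needs its own pilot.

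Measure tumors blind three times weekly and fit log volume with a mixed model, asking whether the antibody's effect on growth rate differs between diets. Keep time to a fixed volume and complete regressions as secondary outcomes. Time to volume becomes the better primary if you expect many cures.

For flow, take nodes and tumors about two days after the second dose. Viability, CD45, CD3, CD4, CD8, FoxP3, CD44 and Ki-67 fill your eight colors. Include counting beads, since malnutrition shrinks nodes and percentages can hide that.

Spread each group over at least three cages and weigh the food, because a drop in intake would call for a pair-fed follow-up. Agree on weight and body condition limits with your vet before starting the diet.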